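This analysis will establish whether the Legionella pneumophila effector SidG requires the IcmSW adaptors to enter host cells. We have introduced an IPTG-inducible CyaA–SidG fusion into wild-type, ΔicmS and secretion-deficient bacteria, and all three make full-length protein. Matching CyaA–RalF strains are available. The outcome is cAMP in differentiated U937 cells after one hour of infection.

We will induce in early exponential phase for about 2.5 hours and harvest in late exponential phase, while immunoblots still show wild-type DotL levels in the mutant. Dot/Icm already functions at this stage. Matched stationary cultures would mislead us, because only ΔicmS cells degrade the coupling protein DotL as growth ends, reducing export even of adaptor-independent effectors. We will call SidG dependent only if its background-corrected mutant-to-wild-type cAMP ratio is low while that of RalF, our independent control, stays near one. If RalF falls despite equal expression, we will harvest earlier.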